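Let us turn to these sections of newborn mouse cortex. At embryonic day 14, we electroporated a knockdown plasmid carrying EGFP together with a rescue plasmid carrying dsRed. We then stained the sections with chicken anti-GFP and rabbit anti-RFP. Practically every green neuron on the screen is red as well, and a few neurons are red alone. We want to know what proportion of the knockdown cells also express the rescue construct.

You probably want to say nearly all of them. But some rabbit anti-RFP antibodies recognize EGFP too, so a neuron with no rescue plasmid can light up in both colors. Yes, we expect high overlap from co-electroporation, but the artifact predicts the same picture. And those red-only neurons? They tell us just that dsRed produces no green signal.

What we need is a brain that received EGFP alone. Fix, stain and image it identically, with every antibody present, and inspect its neurons from dimmest to brightest. If they are red, leave out the anti-RFP primary. Should the red vanish, that antibody is implicated. Should it stay, investigate the secondaries, bleed-through and autofluorescence.

Replace an offending antibody, then set thresholds so that EGFP-only cells score red-negative while cells in a dsRed-only brain are still detected. Now you may count.

Many anti-RFP antibodies are specific, and the evidence for this problem is limited to one antibody in cultured cells. Your own control tells you whether it affects your sections.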